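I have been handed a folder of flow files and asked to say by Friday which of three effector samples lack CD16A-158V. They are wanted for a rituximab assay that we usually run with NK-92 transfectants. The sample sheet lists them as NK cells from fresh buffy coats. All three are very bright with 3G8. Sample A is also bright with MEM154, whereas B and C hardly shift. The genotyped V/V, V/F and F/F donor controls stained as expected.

Before I call B and C, I should ask whether MEM154 would have seen V on these cells if it were there. With our NK-92 transfectants, I could not assume that. They can be plainly 3G8-positive and still give little MEM154 signal from V, probably because they have so much less receptor. For those, I would need sequence, and donor controls would not reassure me.

But these came from fresh buffy coats. They are primary NK cells with abundant CD16, just like the controls, so that concern does not apply. I can read the stain in the ordinary way.

I will gate on live NK cells, divide each antibody's geometric mean fluorescence by its isotype value, and plot MEM154 against 3G8 with the three controls marked. Strong 3G8 with little MEM154 is the F/F pattern, so I will report B and C as F/F by phenotype and A as a V carrier. Nobody needs to know whether A has one V allele or two. I see no reason to delay the answer for sequencing.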